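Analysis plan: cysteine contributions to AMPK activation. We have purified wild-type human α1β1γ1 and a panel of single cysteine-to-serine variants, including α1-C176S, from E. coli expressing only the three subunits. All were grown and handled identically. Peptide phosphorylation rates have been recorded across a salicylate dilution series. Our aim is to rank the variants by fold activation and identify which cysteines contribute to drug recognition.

Ranking will wait until phosphorylation is matched. Wild-type autophosphorylates over half its β1-Ser108 during expression, stabilising the salicylate pocket. C176S remains functional but lacks this phosphate, so the existing curves could wrongly implicate Cys176 in binding. Because supporting evidence is limited, we will blot every variant for pSer108, pThr172 and total subunits. We will then incubate all variants with CaMKK2 and MgATP until both sites plateau, confirm occupancy by mass spectrometry, and repeat the titrations. Only differences that persist will be considered possible effects on recognition.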